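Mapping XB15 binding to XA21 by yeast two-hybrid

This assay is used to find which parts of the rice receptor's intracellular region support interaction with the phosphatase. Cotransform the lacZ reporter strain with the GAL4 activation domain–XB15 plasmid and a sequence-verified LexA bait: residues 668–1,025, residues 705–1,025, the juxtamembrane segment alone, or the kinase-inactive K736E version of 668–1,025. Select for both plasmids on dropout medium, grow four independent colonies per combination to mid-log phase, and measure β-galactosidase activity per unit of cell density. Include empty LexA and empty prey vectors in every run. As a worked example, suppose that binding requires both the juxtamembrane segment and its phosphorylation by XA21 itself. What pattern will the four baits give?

Your premise requires a bait to carry both the juxtamembrane segment and an active kinase that can phosphorylate it. Residues 668–1,025 have both. Residues 705–1,025 lack the segment, the segment alone lacks a kinase, and K736E has the segment but cannot phosphorylate it. The intact intracellular region should be able to autophosphorylate in yeast without ligand, and LexA dimerisation would, if anything, help.

The baits could also differ in abundance, folding or nuclear entry, and neither sequence verification nor normalising to cell density corrects for that. A short fragment is the likeliest to be unstable. Here, though, poor expression of any of the three altered baits would only lower a signal already expected to be at background. It matters when arguing backwards from real negatives to a mechanism, for which a LexA immunoblot is useful, but it doesn't alter this prediction. Any activation by a bait on its own will show up in its pairing with empty prey.

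The other possibility is that the host or prey changes the phosphorylation state. A yeast kinase would have to modify the right sites efficiently to rescue K736E or the isolated segment, and there is no particular reason to expect that. XB15 might dephosphorylate its own docking site, but the active bait can keep rephosphorylating it, and the reporter accumulates even with transient binding. That is more likely to soften the positive signal than abolish it.

You should therefore expect β-galactosidase activity clearly above the empty-vector controls only with wild-type 668–1,025. The 705–1,025 bait, the juxtamembrane segment alone and K736E should all sit at or near their backgrounds.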